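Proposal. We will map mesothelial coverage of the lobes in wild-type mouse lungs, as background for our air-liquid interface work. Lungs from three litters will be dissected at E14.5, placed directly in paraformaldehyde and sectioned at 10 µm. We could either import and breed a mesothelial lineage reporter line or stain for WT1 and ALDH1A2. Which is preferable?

Review. Inferring a cell layer from its markers is risky when tissue has been kept outside the conditions in which those markers were established. After about a week of explant culture, these two no longer outline the lung reliably, and KDR also fails, although EMCN, ACTA2, TAGLN and POSTN remain usable. Normal cultures can then be scored as defective.

That problem requires time in culture, and your lungs go straight from embryo to fixative. At E14.5, both proteins are established mesothelial markers. Choose the antibodies, include your routine staining controls, and measure the labelled fraction of each lobe's perimeter. A reporter would add months of breeding that this map doesn't need.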